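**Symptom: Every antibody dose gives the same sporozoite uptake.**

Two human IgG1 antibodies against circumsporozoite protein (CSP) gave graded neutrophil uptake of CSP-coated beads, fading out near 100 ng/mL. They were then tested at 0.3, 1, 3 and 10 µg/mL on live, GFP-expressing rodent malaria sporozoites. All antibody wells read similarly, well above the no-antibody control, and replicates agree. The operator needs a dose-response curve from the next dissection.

**Likely cause:** The whole series is probably saturating. Recombinant CSP beads can greatly understate potency, and an antibody that needs about 1 µg/mL on beads may drive strong sporozoite uptake at a few ng/mL. From several hundred ng/mL upward, direct killing can also confound the readout.

**Fix:** Make the concentration where bead activity vanished your approximate top dose. Run 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Incubate about 10,000 sporozoites per well with antibody for 25 minutes at 37°C, add as many neutrophils, spin them together, and incubate for 25 minutes more. Hold volume and parasite count constant, because such small amounts of antibody can be depleted, and use one parasite source.

**Check:** Test viability at the top dose without neutrophils. An Fc-silent variant such as N297G should bring uptake down to background.

The evidence for this range is thin, and the true midpoint is unknown. Go lower if uptake stays uniformly high, or higher, watching viability, if it is still climbing at the top. Then space the doses more closely around the midpoint.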